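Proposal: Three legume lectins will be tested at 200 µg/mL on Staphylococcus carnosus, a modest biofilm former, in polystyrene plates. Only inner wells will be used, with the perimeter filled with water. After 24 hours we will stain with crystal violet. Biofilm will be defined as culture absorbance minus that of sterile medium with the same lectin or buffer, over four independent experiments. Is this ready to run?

Review: I would normally ask about drying at the plate's edges, but the water-filled perimeter deals with that.

My concern is the definition of biofilm, which assumes that an additive contributes a fixed amount of colour whether or not anything is living beside it. Cells can alter both an additive and the surface it settles on. Where they lower its contribution, the blank overstates the background, and a weak signal can disappear in the correction.

Each lectin probably forms some dye-retaining layer on polystyrene, which the bacteria may degrade or partly prevent. The lectin that stains empty wells best could therefore be named your strongest inhibitor without removing a single cell.

That mechanism is untested, and your strain may differ. Still, lectins at this concentration can stain sterile wells more than whole cultures containing them, and subtraction then yields negative biofilm and false inhibition. The bench work can stand, but please amend the analysis first.

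Keep both cultures and both sterile groups for each lectin on one plate, process them identically, and show their raw absorbances. Verify that buffer cultures rise clearly above sterile medium with buffer, and use the latter as the only blank. Test treated against buffer cultures across the four experiments. Tabulate sterile lectin minus sterile buffer separately for each protein. Wherever the cultures are indistinguishable, write "no detectable change in staining" and give the interference beside it.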